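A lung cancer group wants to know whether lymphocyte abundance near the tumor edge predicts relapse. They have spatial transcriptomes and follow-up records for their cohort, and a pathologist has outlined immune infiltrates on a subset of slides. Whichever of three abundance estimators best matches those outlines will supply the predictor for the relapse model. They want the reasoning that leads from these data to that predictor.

A spot gets outlined only if its infiltrate is noticed, and whole infiltrates can go unnoticed. If a fraction f of unmarked spots is infiltrated, a perfect estimator loses about half its comparisons against them, giving AUROC ≈ 1 − f/2. An estimator sharing the pathologist's oversights can therefore win and distort the relapse predictor.

Separating oversights from errors requires fresh observation. Before choosing, have another pathologist blindly grade shuffled crops of all estimators' high-scoring unmarked spots, equally many random spots, and outlined spots. Candidates grading above random and like outlined spots indicate omissions. If correcting reviewed spots or excluding disputed ones changes the winner, carry each contender into the relapse analysis.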